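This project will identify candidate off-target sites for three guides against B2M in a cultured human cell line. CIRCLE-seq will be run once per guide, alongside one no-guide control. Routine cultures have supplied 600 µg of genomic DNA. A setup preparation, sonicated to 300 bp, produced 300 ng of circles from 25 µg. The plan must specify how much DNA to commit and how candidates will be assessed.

We will retain the standard sonication protocol. Fragmentation needs reconsidering when poor circle recovery makes the required input larger than the available DNA, as can happen with a small biopsy. In that case, an enzymatic digest should be piloted before more material is collected. Our preparation already exceeds the 250 ng needed per reaction, and DNA is plentiful.

Recovery is 300 ng divided by 25,000 ng, or 1.2%. Four reactions need 1,000 ng of circles, corresponding to about 83 µg of input. We will process four 25 µg portions, which provides a margin and leaves most of the stock untouched. Circles will be quantified before use.

Each guide reaction will contain 250 ng of circles in 100 µL, with 90 nM Cas9 and 90 nM guide. After sequencing, we will verify that the B2M target is at or close to the top of each ranking and that the consensus agrees with the guide and PAM. Candidates will be tested by amplicon sequencing of edited and unedited cells, with background expected at roughly 0.1%.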